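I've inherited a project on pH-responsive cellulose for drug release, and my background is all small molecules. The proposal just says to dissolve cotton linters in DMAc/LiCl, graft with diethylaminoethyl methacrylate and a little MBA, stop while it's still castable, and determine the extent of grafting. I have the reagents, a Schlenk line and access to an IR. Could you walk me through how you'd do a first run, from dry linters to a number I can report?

MBA can form microgel that precipitating cellulose traps permanently, greatly inflating apparent grafting, so remove it before adding water. These are starting conditions:

- Soak 1.00 g of dry linters in water overnight, then exchange twice each with methanol and dry DMAc.
- Stir into 60 mL of DMAc containing 5 g of vacuum-dried LiCl at room temperature until clear, possibly for days. DMAc is a reproductive toxicant, so use gloves and a hood.
- Add 3 g of monomer, passed through basic alumina, MBA at 1 mol% of monomer and 30 mg of AIBN. Sparge with nitrogen for 30 minutes and heat at 60 °C for about four hours, timing gelation in a pilot vial so you can stop earlier.
- Cool and admit air while it still pours. Dilute half fivefold with DMAc/LiCl, centrifuge at about 1,450 × g for 10 minutes and filter the supernatant through a 10 to 16 µm frit. Your monomer may give finer particles, so check by microscope, diluting and spinning further if needed.
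- Precipitate the filtrate and untouched half separately in water. Wash both, and any pellet, until chloride-free, Soxhlet extract with ethanol and vacuum dry to constant weight.

Report the filtered product's ester/cellulose absorbance ratio (about 1730/897 cm⁻¹) as a relative grafting index, and the pellet mass separately. Converting to a percentage requires calibration with known blends. The pellet should lack the 897 band, or you're losing cellulose.

The untouched half gives total retained polymer (%): 100 × (final mass minus cellulose mass)/cellulose mass.

Ester signal alone doesn't prove attachment. Run a monomer-free blank for recovery, plus a control polymerized separately with MBA, quenched and then mixed with cellulose solution, which should show no ester after separation. AIBN may graft poorly, in which case ATRP from a cellulose macroinitiator is a good fallback.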